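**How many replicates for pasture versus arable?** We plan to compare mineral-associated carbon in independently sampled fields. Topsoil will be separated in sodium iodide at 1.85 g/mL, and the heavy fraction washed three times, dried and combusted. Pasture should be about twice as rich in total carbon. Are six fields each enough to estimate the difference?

**Best answer.** Pseudoreplication is the usual objection, but your fields are independent. I'd look instead at the liquid you discard before measuring. When cleanup removes some of the target, and more from one group, replication just makes a biased answer precise. Biochemists meet this when a debris spin takes more of a protein from mutant worm extracts than from controls, mimicking depletion in every repeat.

Your washings are that debris. Richer soils tend to lose more, so you would probably understate the pasture's advantage with any number of fields.

Washing a sodium-saturated heavy fraction mobilises its organic matter, and three rounds cost roughly a tenth of total soil carbon. Confirm that your iodide powder contains no C or N, aspirate thoroughly, and dry the pellet unwashed at about 50 °C. Weigh it with its salt and grind it all. Multiply its carbon concentration by that mass and divide by starting dry soil mass. Then choose your replication from the between-field variance of a pilot prepared this way.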